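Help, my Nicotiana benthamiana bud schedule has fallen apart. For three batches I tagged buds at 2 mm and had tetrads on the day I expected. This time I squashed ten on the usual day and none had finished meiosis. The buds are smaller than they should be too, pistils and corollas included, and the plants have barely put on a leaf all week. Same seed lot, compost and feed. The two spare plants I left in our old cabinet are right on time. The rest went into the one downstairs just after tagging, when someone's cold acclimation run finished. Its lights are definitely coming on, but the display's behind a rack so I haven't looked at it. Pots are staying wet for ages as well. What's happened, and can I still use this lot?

The downstairs cabinet is almost certainly still on the cold acclimation programme. Cold would slow meiosis, bud growth, leaf production and water use together, and your spares upstairs are on time. Get to the display or leave a min/max thermometer at plant height overnight. Check the night temperature, day length and light level too.

Move the plants back or restore your usual settings, and hold off watering until the pots lighten. They should resume growing within a few days.

The plants are still usable, but I wouldn't use the tagged buds for timing, recombination or fertility data. Cold can disturb meiotic cytokinesis and produce unreduced pollen, so reaching tetrads late doesn't make them equivalent to your earlier batches. If you only need practice material, squash a couple daily to catch them.

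For real data, allow one to two weeks of normal growth, then tag fresh 2 mm buds. Check a few around the expected day for normal tetrads, and wait for later buds if you see dyads or triads. Meanwhile, tag more on your two spares, and sow a backup batch if the plants must have identical growth histories.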